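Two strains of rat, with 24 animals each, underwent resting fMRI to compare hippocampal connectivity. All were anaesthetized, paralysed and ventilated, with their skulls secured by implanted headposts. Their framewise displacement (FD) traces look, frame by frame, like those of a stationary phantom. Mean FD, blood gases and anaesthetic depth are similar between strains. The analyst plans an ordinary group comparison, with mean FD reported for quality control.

Start from how a connectivity estimate arises. For animal i, write C_i = a + b·G_i + h(M_i) + e_i, where G codes strain as 0 or 1, M is the entire history of head movement, h is the artifact that movement produces, and e is noise.

Subtracting the group averages gives an expected difference of b plus the strain difference in average h(M).

In awake subjects, h can depend on the spikiness, spectrum and persistence of movement. Equal mean FD then fails to guarantee that the extra term cancels. That is when one covaries several principal components of FD features and tests the residuals for remaining motion effects.

Here, however, the animals are paralysed and fixed at the skull, and their traces resemble a motionless object's. M is effectively zero throughout, so h(M) vanishes in both strains. Components extracted from these traces would describe registration noise and waste degrees of freedom.

The model therefore reduces to C_i = a + b·G_i + e_i. Proceed as planned: compare Fisher-transformed correlations with two-sample t tests, correct for the number of connections, and report mean FD.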